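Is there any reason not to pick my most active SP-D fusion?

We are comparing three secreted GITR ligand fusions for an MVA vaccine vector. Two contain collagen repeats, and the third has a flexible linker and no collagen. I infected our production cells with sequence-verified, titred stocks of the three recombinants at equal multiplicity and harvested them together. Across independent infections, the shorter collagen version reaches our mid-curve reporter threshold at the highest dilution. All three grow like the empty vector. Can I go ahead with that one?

Your dilution scores arise from how much protein each recombinant secretes, multiplied by how active that protein is. That is the output you need, so yes, take the shorter collagen version.

Caution is warranted when the ranking comes from plasmids transfected into infected cells, because collagen-containing SP-D fusions can subsequently express poorly from the genome and lose to a collagen-free design. Your cassettes were already in the genome when you measured them, so any such effect is included. With matched infections, repeatable results and normal growth, you need no further comparison.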